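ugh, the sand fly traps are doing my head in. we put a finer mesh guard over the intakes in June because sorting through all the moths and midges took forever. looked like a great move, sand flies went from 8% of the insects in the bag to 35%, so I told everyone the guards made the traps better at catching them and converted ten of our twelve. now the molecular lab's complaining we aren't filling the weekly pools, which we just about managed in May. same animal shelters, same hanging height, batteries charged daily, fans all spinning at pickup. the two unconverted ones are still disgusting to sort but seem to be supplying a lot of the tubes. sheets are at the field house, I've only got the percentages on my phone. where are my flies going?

Most likely they're staying outside the guards. Finer mesh cuts suction even with the fan spinning, especially once dusty, and can block the flies themselves. The 35% only shows that other insects were excluded more: 80 sand flies in 1,000 insects is 8%, while 35 in 100 is 35% with less than half the flies. A seasonal dip should hit your unconverted traps too.

1. Get someone to photograph the sheets, and compare sand flies per trap-night before and after conversion, especially females if that's what you pool. If the ten fell while the two held up, it's the guards. Similar falls in both suggest season or weather. This also shows whether those two were always your best sites.
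2. Meanwhile, take the guards off five of the ten, then swap guarded and open traps nightly for four nights. That tests it within each shelter and should help fill tubes.
3. If open traps win, remove the fine guards and try coarse mesh, around 5 mm, shaped as a roomy cage. It will stop the bigger moths, though you're stuck with the midges. If guards make no difference, add trapping nights.

Tell the lab now that the guards gave cleaner catches but possibly fewer flies, and flag the guarded nights so nobody reads them as a population decline.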